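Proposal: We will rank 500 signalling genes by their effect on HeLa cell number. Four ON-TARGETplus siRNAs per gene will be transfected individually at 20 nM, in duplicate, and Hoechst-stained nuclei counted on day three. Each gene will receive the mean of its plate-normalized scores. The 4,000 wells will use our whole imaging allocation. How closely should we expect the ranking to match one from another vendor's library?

Review: The entire allocation goes on resolving components that the analysis then merges. If each component carries its own systematic error, the quality of the merged score depends heavily on how many different components contribute. Housing them separately adds no variety, and mixing them probably softens their individual errors by dilution anyway.

These eight wells per gene still represent just four sequences, each with its own off-targets. Expect duplicates to agree reasonably and the other library to agree weakly. The applicants could mistake the former for accuracy, with no wells left to find out.

One well containing all four siRNAs can agree with an outside library at least as well as their separate mean does. I recommend equal pools at 20 nM total, in two independent replicates, which needs 1,000 wells. Since some laboratories find singles better, begin with a subset in both formats, equally replicated, and correlate each with averaged independent siRNAs from the second vendor. Retain pools unless singles clearly outperform them, and assign the remaining allocation to fresh sequences, highest-ranked genes first.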